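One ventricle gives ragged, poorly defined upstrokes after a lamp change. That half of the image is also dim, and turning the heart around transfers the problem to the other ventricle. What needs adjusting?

The illumination needs realigning. The fault stays on the same side of the image when you turn the heart, so the tissue and dye loading are fine. That side is getting too little excitation light, leaving the upstrokes buried in noise.

Put a uniform fluorescent target where the heart sits and watch a live intensity profile with autoscaling off. With the lamp off and cool, check that the bulb is properly seated. Then let it warm up, centre it and any rear reflector, and adjust the collector lens until the two sides are within about 10 to 15%.

If one side stays dim, look for a light guide, filter or diaphragm knocked during the change. With two guides, block each in turn to find the weak one, then reseat and aim it. If the light at the target is even but the image isn't, check for a displaced dichroic or emission filter clipping the view. If the lamp won't centre at all, confirm that it is the right type.

Finally, set the brightest part of a stained heart to about 70 to 80% of camera saturation. Extra gain or flat-field correction won't recover the missing signal quality, so treat activation times already collected from the dim side cautiously. Save an image of the target as a reference for the next lamp change.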